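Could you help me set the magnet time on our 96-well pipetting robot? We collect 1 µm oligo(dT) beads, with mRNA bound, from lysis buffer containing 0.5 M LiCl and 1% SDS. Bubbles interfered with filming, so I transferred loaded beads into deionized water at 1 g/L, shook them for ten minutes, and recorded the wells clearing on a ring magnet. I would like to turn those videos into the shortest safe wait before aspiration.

The ten minutes in water are what catch my attention. That is long enough for RNA-loaded beads to gather into clumps several micrometres across, and agitation does not reliably prevent it. In your SDS buffer they should stay close to 1.1 µm, although its salt would suggest otherwise. Magnetic force grows with the amount of bead material, while drag grows roughly with diameter, so clumps arrive sooner. A wait based on your videos could send single beads into the waste.

1. Disperse a batch of loaded beads in lysis buffer by probe sonication, and confirm singles by microscopy.
2. At your highest working concentration, check size straight away and every five minutes during mixing.
3. Repeat the timing in that buffer at the real well volume. If bubbles spoil the video, aspirate after different waits and count the escaped beads.
4. Set the wait from this series, then time real lysate, washes and elution separately. Dilute buffers may act more like water.

Bead products may differ, so examine your water suspension too. Check binding capacity and RNA integrity before sonicating valuable samples.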